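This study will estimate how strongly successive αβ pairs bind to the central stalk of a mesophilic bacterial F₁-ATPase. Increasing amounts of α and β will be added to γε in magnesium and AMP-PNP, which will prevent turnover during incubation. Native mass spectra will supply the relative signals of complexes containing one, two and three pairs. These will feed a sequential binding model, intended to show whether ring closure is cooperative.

Nucleotide validation will precede fitting. For the Acetobacterium woodii enzyme, the three-pair complex is absent from spectra with AMP-PNP but present with ATP, ADP or ATPγS. The reason is unresolved. Similar behaviour here would make the model report very weak third-pair binding, which we could mistake for a general property of the enzyme. Because results vary across laboratories and may not transfer between species, we will check directly.

Wild-type subunits at 3:3:1 will be incubated with each of the four nucleotides and with none. Spectra will be acquired at matched, gentle settings, retaining each sample's nucleotide and magnesium. The largest species will be assigned from calculated masses, allowing for tags, charge states and ε loss.

Failure with ATP will prompt correction of the preparation or settings. Rings missing elsewhere will be sought by size-exclusion chromatography in matching buffer, once the column is shown to preserve control rings and resolve α₂β₂γε. Absence with AMP-PNP alone will not be interpreted as a hydrolysis requirement. The titration will use ADP, subject to verified ring completion.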